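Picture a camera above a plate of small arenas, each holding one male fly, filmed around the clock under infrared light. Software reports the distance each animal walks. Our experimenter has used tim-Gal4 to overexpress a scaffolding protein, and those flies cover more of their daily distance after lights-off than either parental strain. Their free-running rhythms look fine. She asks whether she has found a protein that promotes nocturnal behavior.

Now, the camera measures walking beautifully, but it cannot tell you why the walking changed. Ask which flies are manufacturing a driven protein. Only the experimental ones are. With tim-Gal4, even something as irrelevant as β-galactosidase can tilt the day/night balance and leave period and rhythm strength untouched. The parents will never show you that.

So give her scaffold two competitors, lacZ and luciferase, on the same driver. Match background, copy number and, where you can, vector and landing site. Add the four outcrossed parents. Film all seven groups together, around 32 flies each, for five cycling days and at least four dark ones.

For each fly and lighting regime, take mean day distance minus mean night distance and divide by their sum. Look at both distances too. Comparing the competitors with their parents tells you how big the artifact is in your arenas.

Then run ANOVA with Tukey's test. Her scaffold must consistently stand apart from both competitors and its parents, beyond any differences among undriven lines. Otherwise, she hasn't shown a specific effect.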